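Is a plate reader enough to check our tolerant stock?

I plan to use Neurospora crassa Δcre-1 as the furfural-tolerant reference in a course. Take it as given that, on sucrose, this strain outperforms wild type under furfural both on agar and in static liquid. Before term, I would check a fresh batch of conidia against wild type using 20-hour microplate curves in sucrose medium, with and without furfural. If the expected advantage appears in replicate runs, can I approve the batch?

**Best answer:** Static microplates can detect increased furfural tolerance in N. crassa, even though they miss some sensitive mutants. The trouble comes when you screen unfamiliar deletions and discard those with ordinary curves. Some such strains are plainly impaired on furfural agar, which is why a sensitivity screen should include both formats before anything is rejected.

Your check involves a strain whose advantage appears in both formats on the carbon source you are using. You are looking for a known positive signal in an assay that shows it. Colony measurements would take several more days and lead to the same call.

Go ahead with the reader. Match the conidial concentrations of Δcre-1 and wild type, leave the plate unshaken, and subtract blanks with the corresponding furfural concentration. Note both lag and final growth, and compare each strain with its own untreated wells so that a general growth difference is not mistaken for tolerance. If Δcre-1 repeatedly suffers less from furfural than wild type does, approve the batch for the course.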